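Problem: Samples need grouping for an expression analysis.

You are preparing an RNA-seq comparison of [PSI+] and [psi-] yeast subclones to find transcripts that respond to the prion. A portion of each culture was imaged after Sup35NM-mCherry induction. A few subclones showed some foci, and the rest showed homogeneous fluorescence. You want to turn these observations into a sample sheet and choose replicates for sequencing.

Solution: Re-establish prion status before assigning groups. Sup35NM-mCherry usually looks homogeneous even in [PSI+] yeast, probably owing to fluorescent cleavage products. Your "negative" group could thus contain prion carriers, masking real expression differences.

Reimage using Sup35NM-GFP or Sup35NM-TagRFP-T, treating known [PSI+] and [psi-][pin-] strains identically. Accept a subclone as negative only when its frequency of foci matches the negative control and the positive control shows clear foci. Verify by semi-denaturing agarose electrophoresis, then select replicates from uninduced stocks of the confirmed subclones. Leave unresolved ones out.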